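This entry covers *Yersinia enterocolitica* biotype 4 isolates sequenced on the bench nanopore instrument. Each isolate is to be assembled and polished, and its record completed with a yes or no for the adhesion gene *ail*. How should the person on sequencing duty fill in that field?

Most people reach for ABRicate with VFDB at 80% identity and 60% coverage. With at least one database version, that screen misses *ail* throughout collections of biotype 4 carriers while finding other virulence genes.

1. Annotate with Bakta 1.10.1 and extract *ail*, because this recovers missed carriers.
2. Before using the screen alone, run independently confirmed carriers of your lineages and a non-carrier through it unchanged, because other genes' hits cannot validate negatives.
3. Accept its negatives only if every carrier is positive and the non-carrier negative. Otherwise, enter the annotation call.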